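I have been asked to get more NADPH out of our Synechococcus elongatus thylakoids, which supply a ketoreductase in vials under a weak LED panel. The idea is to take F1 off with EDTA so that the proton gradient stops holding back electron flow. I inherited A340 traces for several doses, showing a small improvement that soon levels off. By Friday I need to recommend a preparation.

Before trusting that ceiling, I should ask what else EDTA takes off. These membranes collect light with phycobilisomes, which leave along with F1. Under our panel, lost light capture could cancel much of the benefit. Stripping alone might gain a third, whereas stripping and replacing the antennae could double output.

I'll give the membranes an hour in 10 mM EDTA at 4 °C, sonicate on ice, and wash twice into buffer with 10 mM MgCl₂. Both these and untreated membranes will then get phycobilisomes, purified beforehand on a sucrose gradient in 0.8 M potassium phosphate. Each milliliter needs 5 µg chlorophyll and antennae containing about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 dark minutes at room temperature, I'll pellet, resuspend and measure, raising the antenna dose until it stops helping.

My target is the rate of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. I'll omit the ketoreductase for this check because it consumes NADPH. These amounts come from Synechocystis at one light intensity, so I must confirm them for our strain.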